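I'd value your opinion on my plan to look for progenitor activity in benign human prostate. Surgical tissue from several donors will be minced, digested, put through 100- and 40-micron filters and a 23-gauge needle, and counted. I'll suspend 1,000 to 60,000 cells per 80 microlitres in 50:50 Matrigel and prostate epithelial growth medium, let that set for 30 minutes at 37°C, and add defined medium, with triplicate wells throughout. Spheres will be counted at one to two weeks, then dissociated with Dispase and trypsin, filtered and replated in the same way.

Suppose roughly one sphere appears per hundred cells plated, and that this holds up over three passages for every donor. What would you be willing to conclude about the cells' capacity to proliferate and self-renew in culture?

The first thing I'd ask is whether a sphere represents growth from a founder or just cells that have stuck together. Aggregation is a real problem in liquid suspension, where cells drift and collide. Yours will be filtered, passed through a needle and then held in a gel that sets within half an hour, so they have little opportunity to gather.

How close will they be? At 1,000 cells in 80 microlitres, the average spacing is roughly 400 microns, and at 60,000 it is roughly 100 microns, still several cell diameters. Some neighbours could merge at the top density, and a few doublets will get through the filters. But if encounters between cells were generating most spheres, the yield per cell should climb steeply with density and nearly vanish in the sparse wells. About one per hundred across your range means around 10 spheres at the bottom and 600 at the top, which is what independent founders would give. An occasional doublet might nudge the frequency without changing its meaning.

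Then there is the passaging. Only about 1% of cells start a sphere each time, so if those founders simply persisted without dividing, you would have very little material to replate. Recovering enough cells and getting the same efficiency again means that the spheres have grown and contain cells able to repeat the process. Seeing that over three passages in every donor makes it unlikely to be a brief burst of division or a quirk of one specimen.

So I'd be willing to conclude that benign human prostate reproducibly contains a small population, roughly 1% of the dissociated cells under these conditions, that can proliferate into spheres and self-renew for at least three passages in culture. That is good functional evidence of progenitor activity.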